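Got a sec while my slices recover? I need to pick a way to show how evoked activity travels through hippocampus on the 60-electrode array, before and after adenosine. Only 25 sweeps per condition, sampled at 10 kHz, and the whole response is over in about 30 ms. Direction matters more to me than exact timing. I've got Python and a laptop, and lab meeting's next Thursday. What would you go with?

I'd go with current source density (CSD) maps of the averaged response, plus a latency plot along the pathway. With 25 brief, stimulus-locked sweeps, Granger-style methods are fragile, and adenosine's reduction of signal size could masquerade as changed connectivity.

Blank the stimulus artefact (usually 1 to 2 ms), subtract the baseline, interpolate dead channels and average. Smooth spatially by about half to one electrode spacing, then take the negative 2D Laplacian, treating edge electrodes cautiously. This localises sinks and reduces volume conduction. NumPy, SciPy and Matplotlib will do it in an afternoon.

Show five or six frames over the slice photo, with control above adenosine on the same colour scale. For direction, plot each sink's time to half of its own peak against distance along the layer, bootstrapping sweeps 1,000 times for intervals. Exclude responses below about four baseline standard deviations, so suppression doesn't look like rerouting. Add fEPSP slopes to quantify the effect. I'd expect weaker spread along the same route.

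If the grid is too coarse for clean CSD, show overlaid traces at each electrode position. With several dead channels, use the kCSD package.

Today, photograph each slice on the array, keep stimulus strength fixed near half-maximal, and record a washout if you can, to separate the drug effect from rundown.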